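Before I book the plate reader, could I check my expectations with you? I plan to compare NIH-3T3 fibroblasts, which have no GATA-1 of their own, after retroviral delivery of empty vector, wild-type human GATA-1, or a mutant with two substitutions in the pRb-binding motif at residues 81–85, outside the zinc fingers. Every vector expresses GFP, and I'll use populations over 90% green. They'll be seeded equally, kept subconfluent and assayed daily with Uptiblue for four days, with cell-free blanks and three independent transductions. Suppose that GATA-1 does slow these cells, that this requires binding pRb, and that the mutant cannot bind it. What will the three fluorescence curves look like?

I start from what Uptiblue measures, which is reduction of resazurin to fluorescent resorufin, so the signal is cell number multiplied by reducing activity per cell. GATA-1 could change cell size or metabolism, but hiding slower growth would require a compensating rise per cell that kept pace with a widening gap in numbers. I see no reason to expect that, and a day-four cell count would check it. GFP contributes essentially nothing at roughly 560 nm excitation and 590 nm emission.

Could the untransduced cells hide the effect? They start below 10%, but would gain ground in the wild-type wells. If they divided about daily while expressing cells stopped altogether, they would become the majority, yet the total would still be roughly sixfold below the control. They could soften the difference without erasing it.

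I also wonder whether the mutant could look inactive simply because it is poorly expressed, since GFP doesn't report GATA-1 protein. Two substitutions outside the zinc fingers are unlikely to destabilise it badly, and a western for comparable full-length protein would settle that. If pRb binding were irrelevant, a properly expressed mutant would track wild type, so the comparison does discriminate.

Under your assumptions, I expect all three curves to start together. Empty vector and mutant should rise roughly exponentially and nearly overlap, while wild-type GATA-1 rises more slowly, with the gap clearest on days three and four. With a fixed dye incubation short enough to stay linear, I would book the reader.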